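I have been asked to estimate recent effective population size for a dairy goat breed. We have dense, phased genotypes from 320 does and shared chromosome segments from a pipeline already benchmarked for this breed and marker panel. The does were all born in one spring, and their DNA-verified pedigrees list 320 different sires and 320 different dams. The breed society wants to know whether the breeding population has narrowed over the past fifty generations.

Before running IBDNe, I should consider the false dip it sometimes shows around 20 generations ago. That can arise partly from segments whose common ancestor lived under 1.5 generations ago, even when calling is accurate. The evidence comes from parasite simulations and is mixed across labs, so anyone applying it to livestock should check it against their own material.

For that cause to operate here, I would need full siblings, half siblings, or parents with their offspring in the sample. Every doe has a different sire and a different dam, which excludes both kinds of sibling. They were born in the same spring, so none is another's mother. Any common ancestor of two does is at least two generations back.

There are therefore no segments that young to remove, and pruning for them would only waste animals and risk pushing recent estimates upward. I'll run all 320 with the pipeline's established length cutoff and plot the estimates with bootstrap intervals. If the curve shows a sustained decline well beyond that uncertainty, I'll tell the society that the breeding population has narrowed.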